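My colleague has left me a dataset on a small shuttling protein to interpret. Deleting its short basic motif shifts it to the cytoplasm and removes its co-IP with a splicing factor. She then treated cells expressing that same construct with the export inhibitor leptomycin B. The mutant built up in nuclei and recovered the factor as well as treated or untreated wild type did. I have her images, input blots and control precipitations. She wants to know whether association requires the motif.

A co-IP reflects both whether proteins can associate and whether they get to meet. Restoring their shared location separates those explanations, provided that it doesn't also replace the missing binding surface.

I would hesitate if she had attached a viral nuclear localization signal, because one basic motif might substitute for another in the complex. But she used the same deletion construct and blocked its export. Nothing was added to the protein that could imitate the motif, so I can read this rescue in the usual way, without designing point mutants.

I'll check that the images and lysates came from matching treatments, that the drug left input levels comparable, and that the control precipitations are clean. Then I'll confirm across her repeats that recovery of the factor, relative to captured bait, matches wild type.

If those checks hold, I'll tell her that the motif is dispensable for association under these conditions and that mislocalization explains the original loss. I won't claim direct contact, which a co-IP cannot establish.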